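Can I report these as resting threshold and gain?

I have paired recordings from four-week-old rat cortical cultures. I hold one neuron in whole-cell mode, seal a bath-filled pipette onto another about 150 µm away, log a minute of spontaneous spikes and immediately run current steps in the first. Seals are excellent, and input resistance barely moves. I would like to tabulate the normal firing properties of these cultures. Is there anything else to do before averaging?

**Best answer:** That table would probably put threshold too low and evoked firing too high, by roughly 2 mV and a quarter in affected cells. Your second pipette mechanically sets off a calcium wave, and you are testing while the neighbors it recruited are still sensitized. This happens with bath-filled pipettes and leaves input resistance untouched. Only some cells respond, so a blanket correction will not work.

Record new pairs, approaching with minimal pressure. After the last seal or failed attempt, leave both cells for 10 minutes (5 is the minimum). Only then log spontaneous spikes, followed by the steps. Your cell-attached minute needs to move too, as a precaution.

Recovery has not been timed precisely, so verify it in a few pairs. Let the first neuron recover from its own seal, take a baseline, and retest 2, 5 and 10 minutes after sealing the second. Look separately at cells that slowly depolarized during the approach, since averaging in the others hides the shift. Use a delay that brings those cells back to baseline.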